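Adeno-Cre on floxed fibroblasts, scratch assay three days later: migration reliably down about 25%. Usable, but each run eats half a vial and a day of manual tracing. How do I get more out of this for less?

I'd move to two-chamber silicone culture inserts and automate the measurement. Each chamber takes 70 µl at roughly 3 to 5 × 10^5 cells/ml, so you need about 40,000 to 70,000 cells per gap, often fewer for large fibroblasts. The uniform 500 µm gap also removes much of the scatter of hand scratching.

Transduce one small batch at your current MOI, reseed into inserts on day two, and lift them on day three. Three inserts per condition is usually plenty, with three or four independent transductions as your real replicates. Run your old assay alongside once, since inserts cause less injury and the effect size may shift.

If the half vial is virus, try a quarter, a half and all of your usual MOI, and keep the lowest dose that gives full protein loss, matching the control virus to it. Infecting in half the normal volume for the first few hours helps uptake, and single-use aliquots at −80°C preserve titre. If it's cells, expand one vial and bank small, early-passage aliquots.

For analysis, use the Wound Healing Size Tool in Fiji. Tune it on a few images, check it against about twenty you've already traced, then batch the rest with fixed settings and skim the outlines. That should take the day down to about an hour. Mark the plate underside so you can return to the same fields, and keep illumination constant.

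To learn more per run, image every 15 minutes for 12 to 24 hours if you have an incubated stage. Tracking with a low dose of far-red nuclear dye and TrackMate tells you whether knockouts move more slowly or just wander. Finish with an EdU pulse, then fix and stain for paxillin and actin to get proliferation and adhesions from the same wells.

If inserts cost too much or tear the monolayer, scratch a 96-well plate with a multichannel pipette and use the same analysis.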